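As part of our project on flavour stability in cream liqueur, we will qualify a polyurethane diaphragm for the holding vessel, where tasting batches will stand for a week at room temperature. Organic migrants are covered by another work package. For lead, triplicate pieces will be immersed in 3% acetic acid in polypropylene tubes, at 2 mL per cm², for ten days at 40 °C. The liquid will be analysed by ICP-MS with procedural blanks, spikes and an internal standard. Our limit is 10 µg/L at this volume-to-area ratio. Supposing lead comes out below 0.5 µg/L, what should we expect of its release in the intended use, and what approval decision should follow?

We start with what the result would establish. Blanks, spikes and an internal standard make the measurement credible, ten days at 40 °C exceeds a week at room temperature, and the result is at least twentyfold below the limit. For inorganic lead accessible to water, acetic acid is also a demanding extractant.

Now we compare the liquids. Cream liqueur contains ethanol and fat, along with proteins that bind metals. Ethanol can swell polyurethane and speed diffusion through it much more than dilute aqueous acid does. Some polyurethanes are made with lead carboxylate catalysts, such as the octoate or naphthenate, which are oil-soluble. We don't know whether this one is. If so, acid could strip accessible lead from the surface while leaving a reservoir that the liqueur can mobilise. Acetic acid may penetrate and release some of that too, but we can't assume it sets an upper bound. The organic migrants package won't close the gap unless it measures lead.

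Does our margin cover the difference? At 2 mL per cm², the limit corresponds to 20 ng per cm². For illustration, a 1 mm diaphragm containing 100 mg/kg of lead holds about 10 µg per cm², so releasing just 0.2% would reach the limit. Swelling and a more favourable partition into the liquid could together change release more than twentyfold, and the warmer, longer test doesn't compensate for using the wrong solvent.

Release in use may well be low, but this result would leave a real risk of exceeding the limit unresolved. We should withhold approval for lead until triplicate pieces have been exposed to the liqueur itself, at the same ratio, time and temperature. We would digest the whole emulsion for ICP-MS, alongside unexposed and spiked liqueur, and approve if the added lead is clearly below 10 µg/L.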